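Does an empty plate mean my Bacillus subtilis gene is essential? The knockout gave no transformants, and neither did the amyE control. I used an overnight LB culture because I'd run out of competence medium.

No. The amyE control failed too, so the plate tells you nothing about your gene. B. subtilis develops very little competence in overnight LB, which is almost certainly the problem.

You can make one-step MC medium from common stocks. It contains 100 mM potassium phosphate at pH 7, 2% glucose, 3 mM trisodium citrate, 22 mg/l ferric ammonium citrate, 0.1% casein hydrolysate, 0.2% potassium glutamate and 3 mM magnesium sulfate. Add 50 µg/ml tryptophan for strain 168.

Inoculate 2 ml from a fresh colony and shake well at 37 °C for four to five hours, until around the end of exponential growth. Add about 1 µg of linearised plasmid or PCR product with 1 kb arms to 400 µl, shake for another two hours and plate. Include amyE and no-DNA controls. If amyE fails again, try genomic DNA from a marked strain, and check your antibiotic concentration and strain background, since NCIB 3610 transforms poorly.

If amyE gives hundreds of colonies and the knockout repeatedly gives none, verify the construct, then try deleting with an inducible second copy present and see whether growth needs inducer. Look the gene up on SubtiWiki first, though, as an existing BKE or BKK knockout could save you the work.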